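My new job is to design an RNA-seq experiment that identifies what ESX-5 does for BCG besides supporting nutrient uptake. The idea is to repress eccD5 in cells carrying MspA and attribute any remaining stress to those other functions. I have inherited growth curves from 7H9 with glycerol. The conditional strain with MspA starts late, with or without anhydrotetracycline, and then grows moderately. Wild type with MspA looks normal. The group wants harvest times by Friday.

The late start without anhydrotetracycline catches my attention, because those cells have not been repressed. It suggests sensitivity to the medium. Standard 7H9 has about 4 µM copper and 3.5 µM zinc, and either can inhibit a porin-carrying conditional strain while leaving porin-carrying wild type unharmed. If I harvest now, I may sequence a metal response that depends on the porin we introduced.

I need new curves first, and taking out copper alone will not do. I will assemble the base myself with 0.5% glycerol and 0.01% tyloxapol, leaving out copper, zinc, iron, albumin and Tween. Everything will grow more slowly. If I cannot collect enough cells for RNA, I will put back 40 mg/L ferric ammonium citrate, as iron should be tolerated.

I will compare porin and empty-vector strains, repressed and unrepressed, under matched antibiotics. This sensitivity is known from a single M. tuberculosis strain, so I need separate metal add-backs to confirm it in BCG. On Friday I will explain that harvest times must come from the new curves.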